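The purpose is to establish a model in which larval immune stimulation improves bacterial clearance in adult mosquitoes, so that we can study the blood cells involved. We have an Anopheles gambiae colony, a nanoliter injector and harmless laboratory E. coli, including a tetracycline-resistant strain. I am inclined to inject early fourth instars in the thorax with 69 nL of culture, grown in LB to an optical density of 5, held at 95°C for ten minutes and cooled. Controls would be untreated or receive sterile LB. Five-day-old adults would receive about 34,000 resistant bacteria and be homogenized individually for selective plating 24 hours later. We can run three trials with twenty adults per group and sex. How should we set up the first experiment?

Colonies on your tetracycline plates will count challenge bacteria still alive after a day. Resident microbes should contribute little under selection, and homogenizing whole animals captures bacteria wherever they have settled. Counts will be variable, but sixty adults per group and sex should resolve a difference of roughly half a standard deviation in log counts if the trials agree. Neither issue worries me much, and sterile LB accounts for the wound and broth.

The less secure step is assuming that heated culture will deliver healthy adults that are still stimulated. At roughly 800 million cells per milliliter per optical density unit, 69 nL contains nearly 300,000 bacteria. Heating stops their growth, but it also releases cell wall fragments and other contents, all of which you would inject at once. Killed therefore need not mean gentle. Abrupt, widespread immune activation and melanization shortly before pupation could kill larvae, leaving too few adults or a hardy subset that merely appears to clear bacteria better.

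The stimulus could also fade. The remaining larval period, pupation and five adult days add up to more than a week, during which dead material can be degraded without replacement. Live, harmless E. coli arrive mostly intact and can provide more prolonged stimulation. The usual objection is that carryover would contaminate the adult counts, but a tetracycline-sensitive strain will not grow on your plates. You therefore have little reason to stake the model on killed bacteria, although I cannot confidently predict that they would fail.

Make the first experiment a comparison of four randomized groups: untreated, sterile LB, your heated culture, and the same culture unheated, using a tetracycline-sensitive strain for both. Record survival from injection through emergence to challenge in that first trial before committing to the other two. Keep the adult challenge as proposed, and carry forward the preparation that lowers counts relative to LB without substantial extra deaths. My moderate bet is on the live one.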